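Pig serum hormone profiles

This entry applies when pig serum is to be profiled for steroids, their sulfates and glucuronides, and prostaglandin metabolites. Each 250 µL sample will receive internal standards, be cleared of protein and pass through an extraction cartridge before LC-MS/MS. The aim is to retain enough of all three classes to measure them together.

1. Digest first, shaking for 15 minutes at 37 °C with 5 µL each of 20 mg/mL proteinase K and 0.25 M calcium chloride. This raises recovery from spiked, stripped plasma and is the starting point for serum.
2. Omit phosphoric acid, which lowers recovery from such plasma.
3. Precipitate with zinc sulfate and methanol. Load the supernatant onto HLB at about 25% methanol to retain polar analytes.
4. Initially, run pooled serum in triplicate with and without enzyme, matching calcium and warming. Compare raw areas, since internal-standard correction can hide gains. Keep the enzyme if areas rise, as plasma suggests they should.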